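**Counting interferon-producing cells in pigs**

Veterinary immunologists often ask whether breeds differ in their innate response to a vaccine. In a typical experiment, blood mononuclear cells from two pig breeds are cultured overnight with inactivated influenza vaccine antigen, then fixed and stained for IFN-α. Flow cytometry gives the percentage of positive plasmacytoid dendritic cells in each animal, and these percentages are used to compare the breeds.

Staining reveals only retained cytokine, so a brief response can disappear if secretion is blocked late. Begin with freshly drawn blood and add 10 µg/mL brefeldin A about 2 hours after stimulation. This timing comes from limited primate evidence and needs checking in pigs, where the response may be slower. Follow IFN-α mRNA in unblocked cells at 2, 4, 8 and 18 hours, and compare blocks at 2, 4 and 8 hours within one draw. Apply to both breeds the timing that captures the shorter response.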